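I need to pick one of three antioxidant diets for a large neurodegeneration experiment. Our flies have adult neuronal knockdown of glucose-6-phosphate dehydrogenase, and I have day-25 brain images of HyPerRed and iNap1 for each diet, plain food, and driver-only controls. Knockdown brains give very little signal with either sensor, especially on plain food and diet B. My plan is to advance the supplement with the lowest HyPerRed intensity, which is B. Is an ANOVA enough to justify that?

No, because that ranking could select the least protective diet. Long-term disruption of NADPH supply can make the sensors themselves go dark, beyond the fading that comes with age. Stress should lower iNap1 excited at 405 nm and raise HyPerRed, so losing both suggests failure. The effect is thinly documented and its cause is unproven, so establish what your sensors can report before choosing.

1. Pilot several ages, beginning about five days after induction, for every genotype and diet. Include brains without sensor for background and, if channels permit, an insensitive reference fluorophore.

2. Challenge each group at each age. For iNap1, try 100 µM cumene hydroperoxide and then 40 µM NADPH. For HyPerRed, try 600 µM peroxide and then 10 mM pyruvate. These doses come from permeabilized larval tissue and may need adjusting for adults.

3. Keep only ages at which every group is visible and responsive. This matters most, since no statistical test or ratio can recover a signal at background. List dark brains as unmeasurable, with counts by genotype and diet.

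4. At usable ages, check iNap1 for saturation, because its tight binding (Kd about 2 µM) can conceal depletion. With R as sensor divided by reference, calculate (Rbaseline − Rmin)/(Rmax − Rmin), taking the extremes from the challenge. Values near one suggest saturation. Check pH separately.

5. Fix siblings at day 25, stain for 4-hydroxynonenal, and divide by N-cadherin staining in the same defined region. This measures lipid damage rather than peroxide or NADPH. Confirm that knockdown raises it on plain food before using it to rank diets.

6. Test whether the leading diet reduces neurodegeneration in a small cohort. Food with 0.36 mM ascorbate and 0.46 mM α-tocopherol is a useful comparator.

Advance the diet that reduces damage and preserves tissue, even if its HyPerRed images are the brightest.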